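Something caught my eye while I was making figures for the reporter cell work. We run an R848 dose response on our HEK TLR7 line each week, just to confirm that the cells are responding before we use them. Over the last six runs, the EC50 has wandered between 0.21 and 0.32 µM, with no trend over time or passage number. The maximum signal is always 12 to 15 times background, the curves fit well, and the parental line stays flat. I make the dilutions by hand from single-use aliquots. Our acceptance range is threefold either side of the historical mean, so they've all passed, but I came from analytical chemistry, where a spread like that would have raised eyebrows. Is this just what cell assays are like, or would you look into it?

This is just what cell assays are like, and yours is behaving well. I wouldn't investigate. Your highest and lowest EC50s differ by only about 1.5-fold, and twofold between runs is commonplace. Small differences in cell density, receptor expression, incubation time and hand dilution easily add up to that much. The steady maximum, good fits and flat parental line all say that the cells are fit to use.

For the figures and your records, I'd do the following:

1. Report the geometric mean EC50 with its range, and plot the individual runs on a log axis, since potency errors tend to be multiplicative. Your whole spread is only 0.18 log units.
2. Keep a running chart of log EC50 and signal over background, noting passage number and reagent lots. After about 20 runs, you can add warning limits at two standard deviations, which will probably be more sensitive than your threefold range.
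3. If you ever compare compounds, run R848 on the same plate and report relative potency, which cancels much of the weekly variation.

I'd only look closer if a run failed, the EC50 moved in one direction for six or so runs, or the signal window kept shrinking. Until then, carry on as you are.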